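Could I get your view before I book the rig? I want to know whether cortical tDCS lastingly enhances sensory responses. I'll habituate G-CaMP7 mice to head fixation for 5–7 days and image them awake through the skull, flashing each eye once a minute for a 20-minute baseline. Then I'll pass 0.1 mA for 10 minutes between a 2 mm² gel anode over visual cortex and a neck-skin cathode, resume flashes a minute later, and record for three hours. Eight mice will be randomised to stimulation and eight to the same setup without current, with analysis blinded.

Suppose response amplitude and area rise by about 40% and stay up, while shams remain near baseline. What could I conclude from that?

A false enhancement would have to come from something the current causes, since the shams share the gel, restraint, repeated flashes and bleaching. One candidate is arousal from skin sensation, which can raise visual responses substantially. However, startle usually fades within minutes, and sustaining 40% for three hours in habituated mice is unlikely. Pupil and movement recordings would check this cheaply.

Another is an optical change beneath the anode, through altered blood flow or tissue irritation. The roughly 50 A/m² dose is strong by human standards but within the usual mouse range. Haemoglobin effects are typically a few percent of fluorescence and can distort small signals, but a stable 40% gain is unlikely if resting fluorescence and the early response shape stay similar. Response area grows with amplitude at a fixed threshold, so it is not independent evidence.

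Provided the change differs between groups with mouse as the unit, the result would support the conclusion that this anodal tDCS protocol enhances flash-evoked cortical calcium responses for at least three hours in awake mice. It would not establish the responsible cell type, a synaptic mechanism, improved vision or efficacy at human doses. The design answers the question, and booking the rig is reasonable.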